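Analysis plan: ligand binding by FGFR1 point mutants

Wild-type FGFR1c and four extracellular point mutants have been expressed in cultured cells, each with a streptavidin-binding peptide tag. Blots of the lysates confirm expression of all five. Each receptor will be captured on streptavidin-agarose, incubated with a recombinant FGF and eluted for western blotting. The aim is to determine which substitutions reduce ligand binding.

The ligand will be FGF2. Although less basic, FGF1 can bind strongly to streptavidin-agarose itself, which would make defective mutants resemble wild type. Receptor beads and an equal volume of empty beads will each receive 5 µg FGF2 for one hour at 4°C, followed by washes in lysis buffer containing 0.3% Nonidet P-40 and then PBS. Because evidence for this choice is limited, analysis will proceed only if empty beads retain much less ligand than wild-type beads. Binding will be calculated as (ligand on receptor beads − ligand on empty beads) / captured receptor.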